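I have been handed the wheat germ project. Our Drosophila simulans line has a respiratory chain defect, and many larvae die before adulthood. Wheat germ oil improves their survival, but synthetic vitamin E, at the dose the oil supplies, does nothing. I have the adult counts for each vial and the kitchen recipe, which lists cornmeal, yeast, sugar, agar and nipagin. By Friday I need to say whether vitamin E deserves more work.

Most people would start with a higher dose or a better emulsion, and I nearly did. But nipagin can harm mitochondria, and these larvae have little capacity to spare. If our preparation is mildly toxic too, the combined burden could cancel its whole benefit. The oil may not carry that extra cost, so its success does not clear the food.

I therefore need two batches, one with nipagin and one without. Each gets no supplement, vitamin E or oil, dosed and delivered as before. Healthy larvae get all six diets too, since even a small drop in their survival would suggest harm. I will start with five fresh vials of 25 first instars per condition and note microbial growth.

Within each batch, I will subtract unsupplemented survival from supplemented survival. The gain without nipagin minus the gain with it estimates masking, with uncertainty taken from variation among vials.

The evidence comes from a different fly mutant, so I may be wrong. If vitamin E fails on both foods, I will turn to purity, dose, uptake and combinations.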